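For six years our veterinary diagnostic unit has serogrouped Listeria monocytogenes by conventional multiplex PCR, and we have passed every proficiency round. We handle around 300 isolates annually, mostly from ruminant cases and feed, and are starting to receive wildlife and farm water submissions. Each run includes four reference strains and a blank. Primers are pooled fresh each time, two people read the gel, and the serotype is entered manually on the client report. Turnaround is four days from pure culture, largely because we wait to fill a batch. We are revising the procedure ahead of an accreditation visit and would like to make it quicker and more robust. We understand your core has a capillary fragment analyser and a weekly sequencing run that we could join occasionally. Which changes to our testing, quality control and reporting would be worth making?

Keep the PCR and tackle batching first.

1. Run twice weekly regardless of numbers, aiming for results within two working days of a run being scheduled.
2. Freeze single-use, lot-tested primer pools and control DNA, retaining all five controls.
3. Report "PCR serogroup" with compatible serotypes, using a lookup table and second-person authorisation. Mark IIb "serotype unconfirmed", since some 4b and 1/2a strains give this pattern through marker loss or gain, which controls and repeats cannot expose.
4. Confirm species independently, since prs only identifies the genus.
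5. Sequence atypical profiles, suspected outbreaks and IIb isolates, especially from wildlife and water. Infer serotype from core-genome relatedness, as in silico PCR repeats the error.
6. Verify changes on about 30 characterised isolates, and document this before the visit.

Capillary analysis improves traceability, but at six isolates weekly I would keep gels. Switch only if reading disagreements are frequent, after checking that your accreditation covers the core's work.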